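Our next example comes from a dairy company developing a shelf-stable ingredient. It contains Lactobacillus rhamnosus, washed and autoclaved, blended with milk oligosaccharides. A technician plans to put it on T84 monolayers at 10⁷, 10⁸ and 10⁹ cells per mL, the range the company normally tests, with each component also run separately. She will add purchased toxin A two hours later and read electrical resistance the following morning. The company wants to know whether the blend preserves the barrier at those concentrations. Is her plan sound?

You might hesitate over those numbers. When live lactobacilli spend the night with oligosaccharides, they multiply enormously, and their joint protection can be strongest from a small inoculum and gone above 10⁷ cfu/mL. With living cultures, I would tell you to start near 10⁵ and work in tenfold steps under challenge, whatever the pH or the unchallenged wells seemed to say.

But look at how this ingredient was made. It was autoclaved. Nothing in it will grow or ferment, so the number of cells she adds tonight is the number present tomorrow. The argument for seeding low has no hold here, and her ordinary dose series answers the company's question.

So she goes ahead. She divides each well's final resistance by its baseline, then compares the blend with toxin alone and with each component at every concentration, keeping her usual untreated wells and positive control. Killed bacteria may well fail to protect. If they do fail, she reports that the ingredient gave no protection over the range tested.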